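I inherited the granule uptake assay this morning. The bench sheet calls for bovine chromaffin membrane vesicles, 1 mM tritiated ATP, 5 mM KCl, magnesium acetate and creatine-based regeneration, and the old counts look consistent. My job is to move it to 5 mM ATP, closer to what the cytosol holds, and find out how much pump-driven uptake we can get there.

I can't just add more ATP. The chloride optimum climbs with it, so the old KCl could leave transport underactivated. My first guess is 10 to 20 mM. I'll titrate from 0 to 100 mM, sampling closely around that window, subtract bafilomycin blanks and take the maximum. Acetate will balance the salts, and I'll avoid sulfate, phosphate and phosphoenolpyruvate, which all inhibit. When counts plunge past the peak, I shouldn't blame voltage, as oxonol V should show that much of it remains. Any further ATP change means another titration.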